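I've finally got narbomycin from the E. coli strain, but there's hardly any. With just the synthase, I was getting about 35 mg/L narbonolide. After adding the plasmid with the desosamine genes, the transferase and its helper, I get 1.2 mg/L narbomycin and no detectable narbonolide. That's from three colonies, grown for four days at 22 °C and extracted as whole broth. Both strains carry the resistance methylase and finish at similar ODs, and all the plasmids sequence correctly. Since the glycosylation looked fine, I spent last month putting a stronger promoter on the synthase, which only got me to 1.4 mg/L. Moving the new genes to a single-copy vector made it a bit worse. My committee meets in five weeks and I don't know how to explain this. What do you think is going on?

My best bet is short TDP-desosamine supply. Adding sugar genes can collapse polyketide output, for unclear reasons, so absent narbonolide doesn't prove there's enough sugar. In moles, narbomycin accounts for under 3% of your original narbonolide, and your promoter and copy number results argue against weak synthase expression or burden.

- Check recovery by spiking narbomycin into broth, since it extracts poorly from acidic cultures. If it's low, extract at pH 9.
- Start deleting rmlC, wecDE and vioAB where present, since they drain desosamine's precursor. Keep rmlAB, which make it. Tenfold gains are possible but uncertain, so compare titres with the parent in triplicate, then try extra desosamine gene copies.
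- Rerun extracts and supernatant by full-scan LC-MS for other glycosides, looking for narbonolide plus 146 (deoxyhexose), 162 (hexose) or 187 (acetamidodeoxyhexose). Searching by desosamine's 158 fragment would miss these.
- If nothing explains it, remove only the transferase. Narbonolide returning implicates glycosylation, while its continued absence suggests reduced synthesis.

The checks and first deletions are realistic within five weeks.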